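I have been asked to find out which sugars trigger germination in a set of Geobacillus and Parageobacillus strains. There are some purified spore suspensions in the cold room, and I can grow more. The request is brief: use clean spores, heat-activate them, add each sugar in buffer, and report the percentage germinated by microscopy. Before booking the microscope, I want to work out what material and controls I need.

A germination percentage in these genera depends on everything the spores went through beforehand, including cleanup. Ethanol purification already activates them. Adding the standard heat step afterwards drives the sugar response down to roughly 5% or less, and intervening washes do not prevent that. My first job is therefore to learn what "purified" means on those tubes. If it means ethanol, I won't heat them. If nobody knows, I'll start again.

For fresh material, I'll sporulate at 55 °C for four days. Harvesting after a day or two, or drifting by 5 °C, can remove the response, while waiting a week can cost the lactose response.

My working protocol will contain exactly one activation. I can use 50% ethanol for one hour at 25 °C, followed by four water washes. Alternatively, I can wash with water only, heat at 100 °C for 30 minutes, and cool on ice. Skipping both would leave the spores unresponsive.

This behaviour is known from only a few strains in one laboratory, so I'll check each of mine. I'll split three independent preparations four ways: untreated, ethanol only, heat only, and ethanol then heat. Every portion goes to 55 °C with and without 100 mM glucose, usually a better trigger than lactose.

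I'll classify 100–150 spores by phase contrast at zero and four hours, including grey with dark as germinated. For a fraction p among n spores, my standard error is √[p(1−p)/n]. Anything under about 5% gets reported as below quantification.

Other sugars and time courses can wait until a treatment responds. If a portion fails, I'll plate it on rich agar, since it may still be viable. No strain goes down as a nonresponder until I've examined both single treatments.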